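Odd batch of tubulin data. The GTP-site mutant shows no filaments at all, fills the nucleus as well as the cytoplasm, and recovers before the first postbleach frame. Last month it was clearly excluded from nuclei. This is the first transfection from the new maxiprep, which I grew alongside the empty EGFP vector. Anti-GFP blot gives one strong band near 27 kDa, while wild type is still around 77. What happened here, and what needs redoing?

Your new maxiprep is almost certainly empty EGFP, probably from a swapped culture, column or label when you prepared the two together. Free EGFP is 27 kDa, enters the nucleus and diffuses too quickly for ordinary FRAP settings. An intact tubulin fusion would still run near 77 kDa and stay largely out of the nucleus even if it couldn't polymerise, as last month's exclusion suggests.

To confirm it today, digest the new prep with enzymes that release the insert, alongside the old mutant DNA, wild type and the new tube labelled empty vector. The tubulin insert should be about 1.35 kb. If it turns up in the supposedly empty vector, the two were swapped. If neither new prep has it, both cultures probably came from the vector, or the mutant lost its insert. If the mutant prep does contain the insert, look for a mixture with empty vector or, less likely, a stop or frameshift just after EGFP. Send both new preps for whole-plasmid sequencing, since a digest cannot verify the point mutation.

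For a clean swap confirmed by sequencing, you can simply relabel the tubes. Otherwise, retransform from last month's DNA, pick a single colony and sequence the new prep before use. If that tube looks empty, rinsing it with 5 to 10 µl of water usually recovers enough to transform. Check any glycerol stocks made from these cultures too, because a shared resistance marker means selection won't reveal a mix-up.

Exclude all mutant data from this prep, and repeat the imaging, FRAP and blot with wild type alongside. Anything that used the new empty vector as a control also needs repeating if that tube contains the mutant. Last month's results and this batch's wild-type data still stand. Before starting the next FRAP session, take a quick look at the mutant cells, where dark nuclei will tell you that the fusion is back.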